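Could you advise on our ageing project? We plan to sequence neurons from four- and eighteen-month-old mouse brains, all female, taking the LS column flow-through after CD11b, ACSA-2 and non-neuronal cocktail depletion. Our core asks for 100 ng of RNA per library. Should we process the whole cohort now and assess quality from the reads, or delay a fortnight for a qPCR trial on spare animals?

With only females, you needn't worry about sex confounding the comparison.

I'd think more about keeping whatever the magnet lets past. That kind of purification never verifies the cells you want, and anything underlabelled comes along. If old and young brains release different numbers of such passengers, vascular or myelin genes will seem to change with neuronal age, and the reads would tell you only after the cohort was gone.

Take the fortnight. Some labs get 90% purity or more from the cocktail, while others are left with endothelial cells or oligodendrocytes. At both ages, compare Cldn5, Pecam1 and Olig2 with Map2. If vessel markers persist, put 10 µL of CD31 MicroBeads in with the 20 µL of anti-biotin beads. If Olig2 persists, try an anti-O4 step before the cocktail. Neither fix is assured, so measure again. Check yield as well: you might get 24,000 cells or over 450,000. If either age misses the core's minimum, request low-input libraries for both.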